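In mice given a lentiviral vaccine, bulk blood T-cell receptor (TCR) diversity falls about tenfold after the first dose, and it falls about as much with empty vector. A before-and-after comparison therefore credits the encoded antigen with a change that happens without it. Sequence an empty-vector group, and compare highly expanded clonotypes and individual β-chain J segments, which separate the groups when diversity does not.

ELISPOT cannot replace this control. After one dose, expect strong responses to the dominant antigen and weak vector responses in spleen ELISPOT despite the shared diversity drop in blood. This is not a like-for-like comparison, since tissue, timing and what each assay counts could explain the mismatch.

The likely reason for the empty-vector drop is T-cell expansion against the vector preparation, although injection, bleeding or library preparation could contribute. You need the control whichever is responsible.

1. Match the empty-vector group for production, dose, route and schedule. Sample blood before dosing and about twelve days after each injection, use equal RNA input, and downsample to equal depth.

2. Calculate diversity from clonotype frequencies p as D = exp(−Σ p ln p). Compare each animal's log10(D_after/D_before) between groups. Similar drops do not mean the vaccine failed.

3. Sum the frequencies of clonotypes above 1%. Expect their share after priming to be roughly fourfold higher with vaccine, and judge the difference against variation between animals.

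4. Compare β-chain V and J usage segment by segment, looking for biases that recur only in vaccinated animals. Do not count on overall usage clustering or α-chain segments to separate the groups.

5. If you know an epitope, sequencing cells sorted with peptide–MHC multimers is a workable way to link biases to it. Expect only some bulk biases to reappear. This is not like-for-like either when tissue, cell subset or animals differ, and any of these could explain a missing bias.

This pattern holds for a non-integrating, VSV-G-pseudotyped lentiviral vector given intramuscularly to female C57BL/6 mice. Twelve days after a boost, expect diversity no lower than after priming. ELISPOT remains valid evidence that an antigen response exists.

With another platform, strain or species, assume the vector can lower diversity, and check by sequencing a few animals each given vaccine, empty vector or buffer, at baseline and about day twelve. A drop with vaccine alone supports an antigen effect, a drop with empty vector too calls for the steps above, and a drop with buffer points to handling or library preparation.

By default, sequence a matched empty-vector group, compare highly expanded clonotypes and β-chain segments, and credit the antigen only with changes beyond that control.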